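A protein chemist would naturally take one smooth unfolding curve to mean one transition. Yet I read that when a floppy outer helix is stabilised, a two-state fit can greatly overstate the benefit to the whole protein. Separate transitions probably overlap, and the model can only call the change global.

Brain imagers likewise assume that cerebrospinal fluid contributes nothing when they measure blood flow with magnetically labelled water. Some label does enter the fluid, and the fit awards it mostly to nearby grey matter. In each case, an effect with no term of its own swells another term.

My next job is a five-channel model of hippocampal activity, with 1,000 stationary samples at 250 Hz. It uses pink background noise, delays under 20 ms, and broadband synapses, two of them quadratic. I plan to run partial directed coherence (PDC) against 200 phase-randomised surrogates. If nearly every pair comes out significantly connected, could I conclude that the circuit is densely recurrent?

PDC has no term for a quadratic synapse, just as those models had none for a local transition or for fluid. What can swell here are the linear weights between channels, probably as proxies for the missing inputs. I could end up describing feedback loops that the circuit lacks. The imagers can add a known compartment, but I would need to know the wiring to add just the right terms, so a more flexible measure makes sense.

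I couldn't draw the conclusion from PDC alone. A few nonlinear couplings can produce a dense false network, reaching well beyond those couplings and surviving phase randomisation. Other groups' findings are mixed, however, and real networks can be dense.

I'll cross-check with partial mutual information on mixed embedding (PMIME), covering at least five lags. If this nonlinear measure gives a much sparser, different map, I'll distrust the entire PDC result. PMIME can fail on frequency-specific coupling, so disagreement alone isn't proof. I'll run both on about 100 matched realisations of known sparse circuits with linear, quadratic and band-limited links, and claim recurrence only from a measure that keeps false edges near or below my significance level for synapses like ours.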